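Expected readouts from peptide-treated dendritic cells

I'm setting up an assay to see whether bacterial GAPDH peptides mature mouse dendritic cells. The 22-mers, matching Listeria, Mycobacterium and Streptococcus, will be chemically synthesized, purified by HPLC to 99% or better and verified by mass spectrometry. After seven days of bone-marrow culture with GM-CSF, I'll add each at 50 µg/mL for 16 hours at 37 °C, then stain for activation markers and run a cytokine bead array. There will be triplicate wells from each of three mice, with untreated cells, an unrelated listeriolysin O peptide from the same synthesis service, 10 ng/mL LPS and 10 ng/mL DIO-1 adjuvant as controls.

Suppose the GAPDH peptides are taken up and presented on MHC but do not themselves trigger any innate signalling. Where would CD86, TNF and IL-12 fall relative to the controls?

Loading a peptide onto MHC doesn't itself mature a dendritic cell. CD86 upregulation and secretion of TNF and IL-12 need a separate signal, usually from innate receptors or from T cells through CD40. Your cultures come from bone marrow, and assuming the mice are unimmunized, they should hold far too few peptide-specific T cells to provide that feedback in 16 hours.

The main thing that could still give you a positive is endotoxin, which HPLC purity and mass spectrometry don't exclude. At 50 µg/mL, roughly one part per million by mass would deliver 50 pg/mL, around where these cells begin to respond. That is a real concern for proteins expressed in bacteria, but chemical synthesis followed by reversed-phase purification offers little source for it. With clean diluent it is unlikely, and your listeriolysin O peptide would reveal contamination shared across the preparations. Residual trifluoroacetate is also unlikely to matter, since roughly 20 µM peptide brings perhaps 0.1 mM counterion into well-buffered medium.

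You might also wonder about background, because GM-CSF cultures contain some spontaneously matured cells and replating adds more. This would only obscure the comparison if most cells were already CD86-high. Ordinarily it is a minority, shared across wells, leaving plenty of room for an LPS response.

So expect CD86, TNF and IL-12 with all three GAPDH peptides to sit at about the untreated and listeriolysin O peptide levels. That means some baseline CD86, low TNF, and IL-12p70 near or below detection, although you may see basal p40 if your array measures it. LPS should clearly raise CD86, TNF and IL-12, with p70 rising more modestly than p40. DIO-1 should also exceed baseline if it is active at that dose, though it need not match LPS.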